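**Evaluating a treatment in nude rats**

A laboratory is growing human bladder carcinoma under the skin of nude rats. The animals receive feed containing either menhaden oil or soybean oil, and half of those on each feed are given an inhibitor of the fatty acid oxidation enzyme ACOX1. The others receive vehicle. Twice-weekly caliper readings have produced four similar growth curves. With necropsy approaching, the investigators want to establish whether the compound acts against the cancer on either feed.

The answer should rest on how much living cancer remains. On a fish-oil-rich diet, ACOX1 inhibition can deplete cancer cells while the tumor keeps its dimensions, apparently because fluid, necrosis and perhaps stroma take their place. Calipers include all of this material, and excised weight probably misleads for the same reason. The evidence is limited and comes from mice, so check it in rats by comparing tissue composition between arms.

1. Before necropsy, designate viable cancer burden as the primary endpoint. Retain calipers for growth curves and humane limits.
2. Harvest every arm after an equal treatment period.
3. Photograph and weigh each tumor. Bisect it, drain it in a standard way and weigh it again. The difference is fluid.
4. Gently fix and paraffin-embed complete cross-sections, and cut at least three evenly spaced levels.
5. Stain for pan-keratin, vimentin and nuclei. Locate necrosis on adjacent H&E sections.
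6. Scan each section in full, and analyze it blind with fixed thresholds. This step matters most, because choosing well-preserved fields omits the regions where cancer cells were lost.
7. Score keratin-positive cells only if they have intact nuclei and lie outside necrosis, since debris can still stain. Exclude skin, and record vimentin-positive, keratin-negative stroma separately.
8. Divide viable cancer-cell area by total tissue area, including necrosis and stroma but excluding tears and drained cavities. Multiply this fraction by drained weight to obtain one burden per rat, and report both components.
9. Compare inhibitor with vehicle within each feed, and test the diet-by-drug interaction on log burden.

Validate automated scores against manual annotations in all four arms. Tabulate tissue loss by group, since discarding fragile sections may remove the strongest responders. Wherever size and burden disagree, examine whether fluid, necrosis or stroma accounts for the difference.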